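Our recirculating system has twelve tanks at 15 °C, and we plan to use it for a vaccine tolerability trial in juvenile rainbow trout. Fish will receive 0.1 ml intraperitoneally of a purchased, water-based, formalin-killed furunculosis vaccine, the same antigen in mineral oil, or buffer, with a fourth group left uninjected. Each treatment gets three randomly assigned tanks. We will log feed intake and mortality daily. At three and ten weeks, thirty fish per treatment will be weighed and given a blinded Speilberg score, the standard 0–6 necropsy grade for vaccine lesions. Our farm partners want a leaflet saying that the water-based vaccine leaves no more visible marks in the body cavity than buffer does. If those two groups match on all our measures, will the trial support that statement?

Both the vaccine and buffer groups receive a needle and the same volume, so puncture marks should be equal, and the uninjected fish will show what those look like. Shared water is also little concern. Killed bacteria cannot multiply and spread between tanks, and random assignment protects us against a consistent effect of tank position.

The vaccine does, however, put bacterial material into the body cavity. Without oil there is no lasting depot, so we expect few adhesions. But killed cells still attract phagocytes, and inflammation in salmonids can recruit melanin-bearing cells. These can leave dark specks on the peritoneum or visceral fat without sticking any organs together, and without affecting appetite, weight or survival.

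Would our scoring catch that? The Speilberg scale is driven mainly by adhesions, with pigment featuring in its descriptions of severe lesions. A fish with free organs and scattered dark spots could therefore receive the same low grade as a clean fish. Blinding would not help, because the scorer would be applying the scale correctly. High scores in the oil group would show that we can detect adhesions, while leaving this gap untested. Yet a farmer reading about visible marks would certainly count dark spots.

Numbers limit the wording too. Thirty fish per treatment at each sampling come from only three tanks. Even treating them as independent, finding no affected fish among thirty is compatible with a true frequency near ten percent. We can exclude a large difference, but cannot establish exact equality.

As designed, the trial would support a statement about similar adhesion scores, but not the broader leaflet claim. We cannot be sure extra pigment will appear, though we can be fairly sure the score could miss it. Let us add a separate blinded grade for pigment and other discoloration at both necropsies. If that also matches, the leaflet can say that no increase in visible marks was detected through ten weeks at 15 °C.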